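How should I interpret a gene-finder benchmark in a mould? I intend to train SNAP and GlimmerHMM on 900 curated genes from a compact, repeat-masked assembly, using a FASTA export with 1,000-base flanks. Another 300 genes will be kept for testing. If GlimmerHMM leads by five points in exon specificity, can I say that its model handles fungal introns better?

Best answer: Your comparison samples just one value of a preprocessing choice. Methods rarely peak at the same value, so an apparent intrinsic difference may only show which is nearer its peak. In molecular simulation, applying one charge-scaling factor to both magnesium and calcium can invent a binding preference for magnesium, probably because calcium needs to keep more charge.

Your shared factor is flank length. In protozoan training, extending flanks from 250 to 1,000 bases can lower SNAP's exon scores by around ten points while GlimmerHMM's barely move. The cause is unknown and the evidence narrow, so I only suspect it in your mould. Still, it could explain your whole gap, which you would be crediting to introns.

Tune flanks separately for the two programs, since they can matter as much as how many genes you supply. Hold back some training genes for tuning, and export the rest at 250, 500 and 1,000 bases. Choose each finder's best length, check it by resampling, and only then compare them on your 300 test genes.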